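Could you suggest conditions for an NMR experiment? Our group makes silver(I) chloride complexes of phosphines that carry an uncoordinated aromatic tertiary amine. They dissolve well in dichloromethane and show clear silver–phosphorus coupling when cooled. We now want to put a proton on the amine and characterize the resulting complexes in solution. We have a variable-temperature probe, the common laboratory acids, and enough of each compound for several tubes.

Choose hydrochloric acid, because the anion largely decides whether your complex survives. Extra chloride may seem undesirable around silver, but it apparently forms an anionic silver dichloride unit that stays on phosphorus and balances the ammonium charge. Triflic acid offers no such support, so AgCl precipitates and leaves a phosphonium salt even in the cold. Expect the same risk from HBF₄, although that is an inference. Acetic acid is unlikely to protonate the amine.

Begin with about 10 mg of complex in CD₂Cl₂, and collect baseline ¹H and proton-decoupled ³¹P spectra at −70 °C. Stand the tube in a dry ice bath and add 0.25 µL of 4 M HCl in dioxane per µmol of complex. A little concentrated aqueous HCl also serves, so strict drying is unnecessary. Return the tube to the −70 °C probe without letting it warm, and allow for incomplete conversion.

Do not discard a sample because its new phosphorus resonance is a hump. Raise the temperature to −60 °C, then to −50 °C, and look for a broad doublet. Stop there, since the coupling emerges only just below the onset of slow decomposition.

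Bound silver gives a doublet roughly 10 ppm upfield of the original, with a coupling near 500 Hz, and the two isotopes may be unresolved. The phosphonium salt has an almost identical P–H splitting, but proton decoupling collapses its phosphorus signal to a singlet. To show that nitrogen is protonated, find a proton near 10 ppm and its ¹H–¹⁵N HSQC correlation. With suitable hardware, also step the ¹⁰⁹Ag decoupler while watching phosphorus, expecting silver to move a few hundred ppm downfield.

Experience is limited to one ligand, and the dichloride assignment depends on calculated NMR parameters. Find the usable temperature range for each compound by repeating spectra at each step and watching for decay.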